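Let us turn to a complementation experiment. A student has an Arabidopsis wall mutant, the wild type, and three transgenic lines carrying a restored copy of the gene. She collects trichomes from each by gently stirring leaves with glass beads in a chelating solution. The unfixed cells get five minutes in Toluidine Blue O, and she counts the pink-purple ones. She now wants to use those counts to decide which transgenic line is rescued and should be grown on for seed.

Before she can judge rescue, she needs a count that reflects the wall, and five minutes will not give her one. That timing works for sections and for vortexed trichomes. After gentle stirring, most trichomes are still transparent or faint at that point, and take something like an hour to become pink-purple. We think vortexing wounds the cells and lets dye in, though that is unproven. You can see the danger: a line that merely breaks easily could look rescued.

Here is what she should do. She releases all five genotypes with the same method, speed and duration. She puts 20 µL of rinsed suspension and 20 µL of 0.02% aqueous dye into a closed tube, giving 0.01%. Then, and this is the part to underline, she waits 60 minutes, with the tube in the dark at room temperature.

Is an hour always enough? The support for it is only qualitative. So before the full count she tries wild type, mutant and a transgenic line at 5, 30, 60 and 120 minutes, and adopts one time at which every stained fraction has flattened out. Some vortexed trichomes alongside show that her dye is good.

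She mounts the cells in water and classifies whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained. Speckled pink-purple counts as acidic pectin too, while adhering clumps are probably leaf debris and are ignored. Each count is divided by all the trichomes examined. Might she save time by scoring only broken ends, or leaving out the clear cells? No, because she would be selecting for damage. If plenty remain pale, she stains for longer.

Finally, she checks with Ruthenium Red, a pectin stain that shows no visible dependence on how the cells were released. Only if mutant and wild type still differ can she ask which transgenic line resembles the wild type.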